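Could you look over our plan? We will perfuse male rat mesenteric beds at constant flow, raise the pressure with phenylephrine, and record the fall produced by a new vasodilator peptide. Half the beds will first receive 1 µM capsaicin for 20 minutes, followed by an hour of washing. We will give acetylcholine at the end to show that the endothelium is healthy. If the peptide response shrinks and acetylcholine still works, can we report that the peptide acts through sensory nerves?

That result would not be enough. Capsaicin releases calcitonin gene-related peptide (CGRP) from these nerves, and an hour later acetylcholine-evoked endothelial nitric oxide (NO) is almost gone. A prostanoid takes its place, so your acetylcholine control would look normal. A peptide that needs endothelial NO could then pass for a neural dilator.

Add capsaicin and time-matched vehicle beds, tested when you would give the peptide. Perfuse 10 µM indomethacin for 15 minutes and keep it present, since the prostanoid otherwise hides the loss. Contract with 70 mM KCl, replacing equimolar sodium, to remove hyperpolarization-dependent relaxation. Give 100 nM acetylcholine for one minute, and express relaxation as a percentage of the KCl pressure rise.

If relaxation is preserved, proceed. If it falls, give the NO donor SNAP at 300 nM for two minutes. A weak response calls for troubleshooting the muscle or preparation, whereas a normal one indicates an endothelial deficit.

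With that deficit, report the response as "capsaicin-sensitive" and seek confirmation without capsaicin, by comparing phenol-denervated beds with saline shams.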